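A physiologist would naturally assume that a lymph vessel which ignores flow is damaged. Yet healthy long segments from rat mesentery rarely respond to pressure gradients that inhibit contractions in short ones. Their higher resistance probably keeps the force on the lining too low to release enough relaxing signal.

A biochemist might equally blame the protein when the yeast complex CORVET fails to join vesicles that its relative HOPS joins readily. CORVET, however, needs far more of the lipid PI3P, along with suitable surrounding lipids. Both investigators have inherited an input too small for their new subject.

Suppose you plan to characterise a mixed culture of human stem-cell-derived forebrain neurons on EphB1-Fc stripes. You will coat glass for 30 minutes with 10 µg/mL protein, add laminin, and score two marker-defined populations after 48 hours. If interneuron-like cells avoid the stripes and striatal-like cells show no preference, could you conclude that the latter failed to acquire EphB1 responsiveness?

That verdict would rest on one stimulus level, shown to be adequate only for other cells. Below its own threshold, a competent system looks like a defective one. The avoiding cells, like HOPS or the short segment, show only that the setup works for them. You could reject a sound differentiation protocol.

In embryonic mouse cultures, the dose that repels interneurons is too low to trap striatal neurons, which accumulate at fivefold more. Human cells may differ, so check as follows.

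1. Run 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody beside 10 µg/mL with 30 µg/mL.
2. Include Fc-only stripes matched to each in molarity and antibody.
3. For each population, divide on-stripe density by the sum of on-stripe and off-stripe densities. Controls should be near 0.5.
4. Withhold "unresponsive" until the high dose is scored. A concealed stop response should lift the striatal-like value above its control.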